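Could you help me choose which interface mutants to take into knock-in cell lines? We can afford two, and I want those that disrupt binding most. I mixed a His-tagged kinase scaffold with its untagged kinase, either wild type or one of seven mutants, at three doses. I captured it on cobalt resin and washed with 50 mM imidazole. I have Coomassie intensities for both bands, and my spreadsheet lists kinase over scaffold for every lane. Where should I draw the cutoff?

A cutoff on that column could reject your useful mutants as too mild. Imidazole washes strip some scaffold from the resin, and a bound partner can sometimes help it stay. Wild type then gets the biggest denominator. If it retains twice as much scaffold, a mutant recovering 30% as much kinase scores 60%.

Rebuild the shortlist this way.

1. Use identical scaffold input, resin volume, washes and fraction loaded. Include scaffold alone, and each kinase without scaffold at every dose.
2. Convert bands to pmol against standards of each protein on the same gel.
3. Subtract the kinase recovered without scaffold from that recovered with it.
4. Divide each mutant's corrected amount by wild type's at the same dose, and rank on that.
5. Plot scaffold recovery separately across independent repeats. Your original ratio is reasonable only if recovery matches scaffold alone apart from scatter. Nobody knows how often partners affect retention, so check your pair.

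These scores are semiquantitative. Before editing cells, confirm your two choices by capturing biotinylated kinase instead.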